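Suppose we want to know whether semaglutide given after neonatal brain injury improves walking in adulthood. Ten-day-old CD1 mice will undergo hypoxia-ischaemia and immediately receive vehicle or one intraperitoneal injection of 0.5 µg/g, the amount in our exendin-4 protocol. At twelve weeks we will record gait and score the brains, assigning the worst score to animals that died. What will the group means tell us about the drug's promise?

Start from how each mean arises. If a fraction d dies and receives the maximum score M, while survivors average S, then

mean = S + d(M − S).

Protection lowers S, but deaths push the mean back up. We therefore need deaths and survivor scores separately for each group. Gait describes only the survivors.

Next, consider what dosing does to these terms. In such pups, semaglutide causes hypoglycaemia within half an hour, and it persists the next day. At 0.5 µg/g, injury scores do not improve, and bench experience says to expect a larger d. Equal means could thus lead us to discard a protective drug.

Low glucose might be responsible, but so might other toxicity that sugar would not correct. It follows that we should both reduce exposure and supply glucose. Inject 0.25 µg/g intraperitoneally once, immediately after injury, with 2 mg/g oral glucose. This prevents the hypoglycaemia and protects roughly as well as exendin-4. Let blood readings at 30 minutes, 2 hours and 24 hours guide further glucose.

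Finally, treatment now has two ingredients, so isolate semaglutide's contribution by comparing gait against injured mice given vehicle plus glucose.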